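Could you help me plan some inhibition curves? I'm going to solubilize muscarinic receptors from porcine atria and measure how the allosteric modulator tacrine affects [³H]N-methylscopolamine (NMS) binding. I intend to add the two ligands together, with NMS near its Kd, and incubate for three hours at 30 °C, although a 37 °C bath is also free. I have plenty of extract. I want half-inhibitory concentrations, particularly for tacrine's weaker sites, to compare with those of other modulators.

Replace the three-hour incubation with one that you have shown to give settled binding. Tacrine slows equilibration, and in porcine atrial extracts a three-hour reading puts the half-inhibitory concentration at the weaker sites about tenfold too low.

1. Follow NMS alone, near its Kd, at 30 °C. Measure total and nonspecific binding at 20 minutes and 1, 3, 9, 15, and 21 hours, and plot the difference. Solubilized muscarinic receptor can pass through an early peak even when dissociation follows one exponential, so five dissociation half-lives cannot substitute for this series.

2. Read the shape. A rise that holds lets you use the earliest stable time, whereas a peak followed by a steady lower level calls for that later plateau. Extend a curve that is still going up. If it goes on falling, suspect inactivation and repeat it cooler.

3. Repeat the series with tacrine, including the highest concentration you will use. A time that suits NMS alone may be too short for the mixture. Try 21 hours first, with a later point at about 30 hours to see whether the inhibition is still changing.

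4. Compare orders of addition at your candidate time. Give one set of tubes both ligands together, and let another bind NMS before receiving tacrine, with the same final concentrations. At equilibrium the two curves must agree, so lengthen the incubation if they differ.

5. Carry tacrine-free controls for every duration. Expect atrial extracts to lose about a fifth of their binding by 30 hours at 30 °C. Matching the controls keeps you from counting that loss as inhibition. Leave the 37 °C bath alone, because the loss is greater there.

Once the two orders of addition agree, run the full tacrine series for that duration, express binding relative to controls of the same age, and fit your half-inhibitory concentrations to those data.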